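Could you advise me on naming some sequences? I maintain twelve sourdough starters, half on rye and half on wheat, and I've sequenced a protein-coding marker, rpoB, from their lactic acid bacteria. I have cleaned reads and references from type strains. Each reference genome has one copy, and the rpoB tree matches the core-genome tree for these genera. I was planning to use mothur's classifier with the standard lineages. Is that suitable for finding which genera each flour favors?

Data like yours arise when primers amplify a housekeeping gene that has mostly passed from parent cell to daughter cell, so its sequence tracks the ancestry of the organism.

Standard lineages become a problem when that link breaks. With nrfA, for example, related sequences occur in different phyla, classifier votes scatter, and it helps to prefix every rank with the gene clade. Your marker is single-copy and its tree matches the genome tree, so prefixes would mostly repeat what the names already say. Go ahead with your plan.

Remove chimeras, cluster with OptiClust starting at 97% similarity, and run classify.seqs on the representatives using the ordinary lineages. Make sure your references use current genus names, since Lactobacillus has been split. Choose the bootstrap cutoff by classifying held-out references, and report each OTU at its deepest supported rank. Then total the reads by genus and compare relative abundances between flours, with starters as replicates. For an overall community test, run PERMANOVA on the full table and check its stability over about ten rarefactions.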